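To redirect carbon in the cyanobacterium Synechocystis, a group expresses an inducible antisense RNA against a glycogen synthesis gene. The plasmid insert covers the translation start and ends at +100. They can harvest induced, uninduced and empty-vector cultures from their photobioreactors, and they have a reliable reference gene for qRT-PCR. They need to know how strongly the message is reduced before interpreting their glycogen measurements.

Follow a population of transcripts. Suppose that, at sampling, a fraction k of the usual intact message is missing through cleavage where the antisense pairs, and a share s of those molecules persists as downstream fragments.

Downstream primers cannot distinguish fragments from whole transcripts. They report (1 − k) + ks remaining, so:

Apparent knockdown = k(1 − s).

As s nears 1, even complete cleavage looks like failure, at any number of downstream positions. To remove s, the amplicon must include the cleavage region. Yet if both primers lie there, the antisense and its plasmid add signal. One primer must therefore lie inside and one outside. Choose roughly +10 to +30 for the forward and +160 to +200 for the reverse. The construct then cannot amplify exponentially, and the signal approximates 1 − k.

The rest of the procedure follows from these quantities.

1. Because k may shrink over time, harvest soon after induction and again later.
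2. Because the PCR primers do the discriminating, prepare one cDNA per sample, using DNase and then random priming.
3. To reveal s, also amplify about +250 to +370, plus any cotranscribed genes farther on.
4. To verify induction, amplify from the vector-derived part of the antisense into its insert.
5. Compute ΔΔCt as the target-minus-reference Ct with inducer, less that without. List 2^(−ΔΔCt) for every amplicon, since pooling would bring s back.
6. To trust k, require a negligible boundary signal from pure plasmid and no inducer effect with empty vector. Reverse-transcribe a half-and-half mix of induced and uninduced RNA as well. It should read 1 − k/2, and less suggests assay interference.

Loss at the boundary alone is local. Loss in later genes could contribute to glycogen changes. No loss despite induction leaves blocked translation possible, so assay the enzyme.

Fragment survival rests on sparse, conflicting evidence. Check it in this organism: equal drops at both positions mean s is near zero.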